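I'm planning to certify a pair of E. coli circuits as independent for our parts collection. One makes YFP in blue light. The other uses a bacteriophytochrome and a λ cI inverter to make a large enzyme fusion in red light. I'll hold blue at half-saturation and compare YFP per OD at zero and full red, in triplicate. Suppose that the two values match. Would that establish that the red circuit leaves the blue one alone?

It would establish only that those two endpoints agree. In each of them the neighbouring circuit is making something, either its product or the regulator that keeps the product off. When a switch trades one possible interference for another, equal readings can mean that both states interfere equally.

Without red, your cells contain abundant cI. With it, they bear the cost of a large fusion. If each lowers YFP by a similar amount, you'll certify the pair, and the next user, who swaps in a cheaper output, will find the blue circuit following the red light.

The less familiar half of this is that a cI inverter can lower expression from a partner with no designed cI target precisely when its own output is off. Burden acts in the other state. The suppression isn't universal and its mechanism is unknown, so it has to be measured in your constructs.

Tabulate expected cI and fusion levels, and add intermediate red intensities, including 1–2 µW/cm². Run the same series with the sensor lacking its inverter, bearing in mind that this reverses the response and changes the load. Then keep the inverter and delete the fusion. If two effects were cancelling, YFP in that strain should now be lower without red. Withhold the label unless the controls also show YFP to be indifferent to red.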